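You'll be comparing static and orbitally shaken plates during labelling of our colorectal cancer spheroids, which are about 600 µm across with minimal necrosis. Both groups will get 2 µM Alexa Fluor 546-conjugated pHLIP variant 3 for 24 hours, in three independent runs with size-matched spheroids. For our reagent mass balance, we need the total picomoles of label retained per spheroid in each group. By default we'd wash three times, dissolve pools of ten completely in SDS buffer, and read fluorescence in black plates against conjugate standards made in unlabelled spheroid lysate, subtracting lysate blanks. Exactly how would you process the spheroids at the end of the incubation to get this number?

The plate reader will count all the Alexa Fluor 546 in the lysate, so what matters is whether that dye came from the spheroids and whether it is as bright as in your standards. Complete dissolution removes the attenuation you would get through 600 µm of tissue, and SDS disperses aggregated or membrane-bound peptide that might self-quench. Your lysate standards and blanks cover matrix effects and autofluorescence. Cleaved dye still counts, which is appropriate for a balance of total label.

Leftover medium would give the same signal as retained label. Each spheroid occupies about 0.11 µl, so merely matching the medium concentration would give it 0.23 pmol, whereas each microlitre of medium carries 2 pmol. However, three 1 ml washes leaving 20 µl each time dilute that medium over 100,000-fold, making carryover negligible. Ten such spheroids in 200 µl would give about 11 nM, which is comfortably measurable. Peptide adsorbed to the labelling wells could also be extracted by SDS, but pooling the spheroids leaves that plastic behind.

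Washing could lower the signal, because pHLIP insertion reverses at neutral pH. Brief washes should mainly remove free and superficial peptide, though, and what survives a consistent wash is what you mean by retained. Shaking may change penetration, growth or core acidity, but any resulting change in label per spheroid belongs in your answer. With minimal necrosis, there is little reason to expect the spheroids to break up and spill their contents.

I see little risk of meaningful bias in your default and would use it as it stands. Pool ten spheroids in a tube, wash three times in the same way for both groups, dissolve completely in a known volume of SDS buffer, and read against the lysate standards with blanks subtracted. Multiply the concentration in nM by the lysate volume in ml and divide by ten for picomoles per spheroid, treating the three runs as your replicates.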